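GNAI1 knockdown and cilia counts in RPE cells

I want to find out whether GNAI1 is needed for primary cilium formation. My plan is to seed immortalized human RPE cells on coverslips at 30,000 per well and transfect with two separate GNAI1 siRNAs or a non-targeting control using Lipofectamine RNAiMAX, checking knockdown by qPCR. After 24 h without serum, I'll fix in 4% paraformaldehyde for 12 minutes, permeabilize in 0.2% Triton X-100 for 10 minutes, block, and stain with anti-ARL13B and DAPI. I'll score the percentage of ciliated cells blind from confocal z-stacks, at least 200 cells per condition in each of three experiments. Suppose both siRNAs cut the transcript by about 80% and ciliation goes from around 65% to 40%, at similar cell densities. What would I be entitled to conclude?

ARL13B is a membrane protein that has to be delivered to the cilium, so a cilium lacking it would be scored as absent. For that to explain a fall from 65% to 40%, knockdown would have to make nearly two in five cilia undetectable while leaving their structure intact. ARL13B normally stains RPE cilia very brightly, so a moderate delivery defect would give dimmer cilia that you would still count in z-stacks. Nothing here points to GNAI1 being specifically required for its delivery, making fewer cilia much the likelier reading.

You could conclude that GNAI1 is needed for normal levels of ciliation in serum-starved RPE cells, provided the drop holds across your three experiments. Agreement between two siRNAs makes an off-target effect unlikely, and similar densities and blind scoring support the comparison. Report it as a reduction of about 25 percentage points, or roughly 40%, in cells with an ARL13B-positive cilium. Because knockdown is partial and you sample one time point, this supports a contribution to forming or maintaining cilia without establishing an absolute requirement.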